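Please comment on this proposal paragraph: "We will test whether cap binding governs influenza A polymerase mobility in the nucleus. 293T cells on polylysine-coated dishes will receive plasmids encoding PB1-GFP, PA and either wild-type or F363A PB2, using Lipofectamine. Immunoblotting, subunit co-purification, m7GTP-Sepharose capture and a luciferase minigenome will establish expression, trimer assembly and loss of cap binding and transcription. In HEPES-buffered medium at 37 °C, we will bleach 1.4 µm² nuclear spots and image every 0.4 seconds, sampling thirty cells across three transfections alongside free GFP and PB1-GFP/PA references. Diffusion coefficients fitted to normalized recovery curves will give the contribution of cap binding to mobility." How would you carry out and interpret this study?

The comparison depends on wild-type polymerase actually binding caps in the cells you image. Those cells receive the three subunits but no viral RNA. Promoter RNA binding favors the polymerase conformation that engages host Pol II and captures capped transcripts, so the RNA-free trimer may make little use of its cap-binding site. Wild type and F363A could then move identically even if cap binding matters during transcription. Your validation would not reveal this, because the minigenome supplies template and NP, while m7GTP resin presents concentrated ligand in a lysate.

That restricts the conclusion to the template-free trimer, which is acceptable if you say so. It also raises a more serious question: if the mutant moves faster, what else could it have lost? Diffusion depends only weakly on mass, so recovery slow enough to follow at 0.4-second intervals mostly reflects binding to sluggish nuclear partners. Pol II is an obvious candidate. A substitution that unsettles the cap-binding domain could weaken that association while leaving the three subunits together. Such a protein would express, co-purify, fail on cap resin and fail in the minigenome, exactly like a clean mutant. With F363A alone, you risk assigning a lost host contact to cap binding.

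Before imaging, I would probe the purified wild-type and mutant complexes for endogenous Pol II, normalized to recovered trimer. I would also include a second substitution, such as F404A, verifying its loss of cap binding and transcription in your own construct. Base the conclusion on a binding-dead mutant that retains Pol II. If it speeds up, cap binding probably contributes. If it moves like wild type, cap binding is probably minor, and a fast F363A suggests an additional defect.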